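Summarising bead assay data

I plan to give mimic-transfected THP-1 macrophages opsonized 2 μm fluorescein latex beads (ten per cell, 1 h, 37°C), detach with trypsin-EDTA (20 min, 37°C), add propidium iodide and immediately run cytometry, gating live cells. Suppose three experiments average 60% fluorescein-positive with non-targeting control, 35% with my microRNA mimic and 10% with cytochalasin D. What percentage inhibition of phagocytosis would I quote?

If my figure turned out wrong despite good controls, I would first suspect beads stuck outside the cells. However, twenty minutes in trypsin-EDTA should remove much of the surface-bound material, and cytochalasin D, which permits binding but blocks engulfment, estimates what remains. That is only 10%, against a difference of 25 percentage points. Binding could explain the gap only if untreated cells retained far more external beads through the same digestion, which seems unlikely.

What would cytochalasin miss? Anything happening after engulfment. Fluorescein dims in acid, and these cells are alive, so a mimic that increased phagosome acidification could resemble one that reduced uptake. But it would have to push about half of the bead-containing cells entirely below the gate. A 2 μm bead is normally far brighter than cellular background, and dye embedded in latex is largely shielded from pH. With a clearly separated single-bead peak, I would dismiss this too.

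That leaves the arithmetic. Subtracting the cytochalasin background gives 50% phagocytosing cells with the control and 25% with the mimic. The uncorrected comparison would give 42% inhibition, but it counts background as uptake.

I would quote about 50% inhibition, calculated as 100 × (60 − 35)/(60 − 10), and describe it as the reduction in the cytochalasin-sensitive proportion of bead-positive live cells, since it does not count beads per cell. I would calculate it within each experiment and report the mean and spread alongside the raw percentages.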